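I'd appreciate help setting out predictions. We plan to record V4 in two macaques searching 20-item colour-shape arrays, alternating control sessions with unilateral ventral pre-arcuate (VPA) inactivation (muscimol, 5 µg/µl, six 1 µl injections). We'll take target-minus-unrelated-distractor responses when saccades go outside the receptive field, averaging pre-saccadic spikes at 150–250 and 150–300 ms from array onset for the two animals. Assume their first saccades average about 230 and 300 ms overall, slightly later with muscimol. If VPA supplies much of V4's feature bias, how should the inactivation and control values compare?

The measured difference reflects whether a stimulus matches the target, with the saccade directed elsewhere in both conditions. With average latencies of 230 and 300 ms, typical trials contribute roughly 80 and 150 ms of spikes, so the windows cover nearly all the late pre-saccadic period.

Muscimol could postpone selection, making a delay resemble a loss. However, if modulation begins near 150 ms and is fairly steady, halving it would require delays of roughly 40 and 75 ms. Slight saccadic slowing, perhaps 10 to 20 ms, suggests a loss of only about 5 to 25 percent, partly offset by the extra spikes admitted before later saccades. A saccade-aligned comparison would check this.

Drug coverage is also unlikely to be limiting. The 30 µg dose is substantial, each injection should affect tissue over roughly millimetres, and muscimol acts for hours, comparable to a recording session.

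If VPA supplies much of the bias, control values should be clearly positive and inactivation values substantially smaller in both monkeys, possibly approaching zero, with visual responses largely preserved. The planned windows are suitable, and a large reduction would indicate weakened feature bias before the saccade.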